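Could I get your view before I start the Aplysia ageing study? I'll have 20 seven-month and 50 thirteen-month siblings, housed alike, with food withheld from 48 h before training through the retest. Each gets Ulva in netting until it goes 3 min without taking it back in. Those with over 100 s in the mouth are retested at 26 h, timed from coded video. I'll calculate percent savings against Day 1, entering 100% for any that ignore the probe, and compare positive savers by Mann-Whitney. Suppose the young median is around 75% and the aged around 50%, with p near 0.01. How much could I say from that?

Let's start with the animals that ignore the probe, since a score of 100% could mean either good memory or no appetite. To create our gap, lack of appetite would have to favour the young. If positive savings were spread evenly around 50% in both groups, we would need roughly a third of the young savers, perhaps five or six animals, to be falsely scored as perfect to lift their median to 75%, with almost none among the aged.

Now we set that against hunger. By retest they have fasted for about 74 hours, and the netting has prevented a meal. That should leave healthy young Aplysia keen to feed without exhausting their reserves, while 26 hours is ample recovery from minutes of biting. Poor appetite is likelier in the aged animals, where false perfect scores would shrink our gap. So this scoring rule is unlikely to have produced the difference.

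Next we look at what the filters leave. The 100 s rule ensures that everyone retested had meaningful training, but keeping only positive savers raises both medians. If retest times varied by chance by roughly a factor of 1.5 to 2, the positive half would show median savings of around 25 to 40% without any memory. We therefore shouldn't read 50% as half the memory retained. Still, if more aged animals fail to save, as seems likelier, dropping them again understates the age difference.

We could reasonably say that, among animals that trained adequately and improved, the thirteen-month siblings showed significantly lower savings at 26 hours, by about 25 percentage points. That supports an age-related decline in long-term memory performance for inedible food in this cohort, without separating weaker learning from faster forgetting. Go ahead, and report Day 1 times and the numbers excluded, not saving and ignoring the probe at each age.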